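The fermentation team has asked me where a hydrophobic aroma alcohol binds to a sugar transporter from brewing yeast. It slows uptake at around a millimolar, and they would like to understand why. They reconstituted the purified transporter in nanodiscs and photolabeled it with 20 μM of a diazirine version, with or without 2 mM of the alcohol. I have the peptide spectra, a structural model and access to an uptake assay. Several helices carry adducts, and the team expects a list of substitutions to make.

Before sorting these adducts by protection, I need to ask what 2 mM of such a weak binder can displace. At equilibrium, the surviving share of labeling is (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free probe and alcohol, and the K terms are their dissociation constants. Supposing Kp is 2 μM and KL is 500 μM, a true site keeps 11/15 of its signal, nearly three quarters. A cavity that holds both molecules might show no drop at all. I can count protection in a site's favor, but its absence settles nothing.

My first step is to catalog all the confident adducts, noting stretches without coverage as untested. For every peptide, I will express labeling as the modified peak area over the combined modified and unmodified areas.

The most useful new experiment is a probe series at 3, 10, 30 and 100 μM. I want sites that appear early and level off, because a straight line suggests weak binding or chance encounters in the lipid. Heights depend on local chemistry, so I will compare shapes. I will also rerun competition in replicate at low probe, taking stubborn sites down to the lowest level I can quantify.

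My top tier will hold protected sites labeled at low concentration. The second will hold reproducible, unprotected sites labeled at low concentration, which I will advance if the model, simulations or uptake data support a pocket. Anything nonsaturating or seen only at high concentration comes last. If inhibition survives deletion of a domain, its sites drop even when protected.

Next I will dock alcohol and probe in the conformation the alcohol stabilizes, allowing roughly 5–11 Å, or one or two helical turns, between adduct and pocket. Lining substitutions get tested for uptake with and without alcohol. Leftover inhibition sends me back to tier two.

My report will call unprotected sites unresolved, as some will be probe-specific or nonspecific. The evidence for missed sites is slim and may not extend to transporters, so I will see whether any independently established site survives my ranking.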